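A hasty reader would call the yeast harmless. In serum-free DMEM, a medium chosen for human cells, most vaginal isolates of *Candida albicans* barely damage an epithelial layer. Yet they form their invasive filaments poorly there, while the exceptional reference strain manages. Another medium, RPMI, exposes their capacity for harm.

Newborn mouse pituitary cells are misjudged too. They can form far more organoids, or miniature tissues, than adult cells, but the rich adult medium hides this, possibly by oversupplying factors they make themselves. In each case, the test surroundings were tailored to someone else.

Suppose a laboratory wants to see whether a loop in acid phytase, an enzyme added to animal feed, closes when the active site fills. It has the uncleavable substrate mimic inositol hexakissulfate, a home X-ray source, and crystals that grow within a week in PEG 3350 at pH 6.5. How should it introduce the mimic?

Here the surroundings were tailored to crystal growth, and binding may have quite different requirements. The growth liquor corresponds to the culture medium, and the mimic to the underestimated cells. Added directly, it is likely to leave the site empty, so a mobile loop might be declared motionless.

Only knowledge of this enzyme supplies the direction: inhibition is about a hundred times stronger at pH 3.0 than at 5.5, possibly because acidic side chains must take up protons.

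Conveniently, crystals can finish growing before they change surroundings. The laboratory should measure inhibition across pH, then soak them where it is strongest and they still diffract. A starting point is 10–25 minutes with 9 mM mimic in 20% PEG 3350, 20% glycerol and 0.6 M glycine pH 3.0, concentrated enough to overwhelm carryover. The solution used for freezing must retain that pH, buffer and mimic concentration.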